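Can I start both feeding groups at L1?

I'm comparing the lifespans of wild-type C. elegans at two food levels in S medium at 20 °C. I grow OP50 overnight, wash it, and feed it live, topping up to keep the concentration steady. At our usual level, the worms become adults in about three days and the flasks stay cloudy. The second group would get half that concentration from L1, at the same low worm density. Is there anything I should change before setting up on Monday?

Your plan is fine, and you can start both groups at L1.

Halving a larval ration becomes a concern when the bacteria have been heat-killed. Heating seems to remove something larvae need, so a ration that looks ample can be only one twofold dilution away from causing dauer arrest. That margin is not well established, but with such food it is sensible to restrict only adults or to test development first.

You are feeding live OP50, so that loss has not occurred. Live food generally leaves far more room, with arrest expected at something like a thirtyfold dilution of an ample ration. Your twofold step is well short of that, and you have no need for a separate pilot or a transfer at adulthood.

Split one synchronized population into replicate flasks at the two concentrations, and keep topping up as planned. As in any lifespan assay, note when each group reaches adulthood and count adult age from that day. Then score survival on the same schedule in both groups and compare the curves.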